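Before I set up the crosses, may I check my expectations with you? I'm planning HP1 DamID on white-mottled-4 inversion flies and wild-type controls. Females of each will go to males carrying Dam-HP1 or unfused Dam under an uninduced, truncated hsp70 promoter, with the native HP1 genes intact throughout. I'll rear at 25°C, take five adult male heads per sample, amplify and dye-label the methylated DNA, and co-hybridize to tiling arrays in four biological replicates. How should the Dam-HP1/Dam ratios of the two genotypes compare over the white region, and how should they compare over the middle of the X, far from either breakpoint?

I'll start with what each male inherits. His X comes from his mother, so sons of the inversion females carry white-mottled-4 and the controls carry a normal X. His Y and transgene come from the same paternal stocks in both comparisons. That matches a major modifier of variegation, and sex and temperature are matched too.

Could the fusion itself change the heterochromatin? Variegation is sensitive to HP1 dose, so an addition approaching an extra gene copy would matter, and it would not simply cancel, because the inversion boundary is especially responsive. But an uninduced, truncated hsp70 promoter gives only trace expression, which is what DamID relies on. Against two intact native genes, I expect that addition to be far too small to shift spreading appreciably.

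Next I wonder whether the Dam denominator really cancels accessibility. If white becomes more compact in the inversion, free Dam may methylate it less. However, each genotype has its own Dam reference, so that change is accounted for, and the fusion faces the same chromatin. Probe efficiency largely cancels within each array. The affected region is also too small to disturb normalisation across a broad tiling array, or to drain much HP1 from elsewhere. Heads contain a mixture of silenced and unsilenced cells, which will soften the contrast without reversing it.

I therefore expect higher Dam-HP1/Dam ratios over white and its neighbouring region in white-mottled-4 than in wild type, because the inversion places them beside pericentric heterochromatin. The gain should be uneven from gene to gene and fade with distance from the junction, over roughly tens to a couple of hundred kilobases. Over the middle of the X, the two profiles should essentially coincide, with a between-genotype log difference near zero. They need not be flat, since normal HP1 targets and any general enrichment on the male X will appear in both.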